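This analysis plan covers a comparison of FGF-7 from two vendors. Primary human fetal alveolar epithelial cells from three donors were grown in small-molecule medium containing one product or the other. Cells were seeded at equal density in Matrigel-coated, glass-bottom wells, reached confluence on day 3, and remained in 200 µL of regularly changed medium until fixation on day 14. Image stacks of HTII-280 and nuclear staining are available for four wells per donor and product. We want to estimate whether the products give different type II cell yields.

Every well stayed under medium for the full 14 days. Type II yield can be cut short when these cells are moved to air as soon as they cover an insert, because HTII-280-positive cells build up after confluence and favor submersion. No such interruption occurred here, and both groups were fixed at the same age, near the expected peak. We will therefore use an ordinary paired comparison, with no adjustment for culture schedule.

An analyst blinded to product will count cells through the full depth of each stack, using one staining threshold. For each well, the type II percentage will be 100 × HTII-280-positive cells / total nuclei. Positive cells and total nuclei per mm² will also be reported, since losing other cells can raise a percentage.

We will average the four wells for each donor and product, then calculate the difference between products within each donor. We will report all three differences, their mean, and a paired t-based 95% confidence interval. A wide interval spanning zero will be considered inconclusive.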